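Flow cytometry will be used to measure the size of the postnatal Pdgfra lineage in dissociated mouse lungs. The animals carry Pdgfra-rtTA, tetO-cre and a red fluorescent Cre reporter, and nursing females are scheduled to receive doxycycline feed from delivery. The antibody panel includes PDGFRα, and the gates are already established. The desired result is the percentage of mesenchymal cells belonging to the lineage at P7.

Each red event is the end of a chain in which doxycycline reaches a cell, activates rtTA and induces Cre, which switches on the reporter permanently. If the lineage makes up a fraction L of the mesenchyme and a fraction E of it is labeled, the cytometer reports about L × E. Collecting more events cannot raise E.

With maternal feed, E depends on drug arriving in milk, which is probably insufficient. Injecting the mother keeps that link in the chain, while injecting the pup bypasses it.

Accordingly, withhold doxycycline during pregnancy and give each pup 100 mg/kg intraperitoneally on P0. A sterile saline solution at 10 mg/mL requires 10 µL per gram, delivered through a 30-gauge or finer needle. Follow with 625 mg/kg doxycycline feed for the mother until P7, which marks cells expressing the driver across the week.

Estimate E from the red fraction of the PDGFRα-positive gate, using undosed mice of identical genotype to assess background. The benefit rests on limited evidence, so run a feed-only litter through the same gates.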